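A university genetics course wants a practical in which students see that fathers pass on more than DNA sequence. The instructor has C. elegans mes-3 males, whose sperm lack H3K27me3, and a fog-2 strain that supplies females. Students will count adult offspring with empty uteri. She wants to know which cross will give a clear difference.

Start from how a sterile adult arises. The sperm supplies unmarked chromosomes, the mother supplies the cytoplasm that handles them, and the offspring supplies its own gene products. The count therefore measures a conditional effect:

Effect = sterile fraction with unmarked sperm − sterile fraction with marked sperm, for a given mother, temperature and offspring genotype.

A large effect reportedly requires mothers that are both mes-3/+ and fem-2(ts). Since the feminizing mutation is part of that condition, fog-2 may bring the difference to zero. Offspring genotype matters less, because even heterozygotes from sensitized mothers are mostly sterile.

The design follows from fixing the mother first. Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C. Move L4 hermaphrodites to 24 °C and take their GFP-positive daughters, confirming that these cannot self. From the cool stock, take GFP-negative sons of heterozygotes as unmarked fathers and their GFP-positive brothers as controls. Mate and rear at 15 °C, then calculate the effect within each offspring genotype.

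The background requirement is thinly documented and unexplained, so rehearse three times before class. Tell students that the result applies to sensitized worms.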